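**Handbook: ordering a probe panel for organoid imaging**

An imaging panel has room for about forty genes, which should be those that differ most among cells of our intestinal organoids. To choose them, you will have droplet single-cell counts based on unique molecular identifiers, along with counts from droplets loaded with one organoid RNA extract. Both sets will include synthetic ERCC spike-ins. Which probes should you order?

1. Total the organoid counts, N_i, in each of the n extract droplets. Uncorrected differences in totals make steady genes look worth imaging.
2. From each transcript's counts k_i, obtain M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Random sampling, or Poisson noise, gives V/M near 1.
3. Compare ERCCs and genes at matching mean count, μ. In some RNA-solution droplet controls, genes are nearly Poisson while ERCCs are noisier. If ours match, an ERCC baseline would cost you good probes. Labs disagree on this pattern, which is why you look.
4. If genes sit near 1, use V = M as the baseline, discarding ERCCs only if they run high. If genes sit clearly higher, fit V/M = 1 + φμ to genes alone, with φ measuring their excess noise.
5. Rank genes by V/M in the cells. Extract omits lysis noise, and this selection rule is unproven, so start with a stricter cutoff, the higher of 1 + 0.01μ and your fitted curve. Order up to forty top genes that clearly pass.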